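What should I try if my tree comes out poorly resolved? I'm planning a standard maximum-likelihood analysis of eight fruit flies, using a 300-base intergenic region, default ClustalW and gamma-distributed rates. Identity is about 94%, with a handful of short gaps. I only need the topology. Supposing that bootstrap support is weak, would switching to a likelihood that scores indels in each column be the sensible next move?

Best answer: That fallback would draw more conclusions from the same processed data. Whenever processing leaves systematic mistakes, a closer reading picks up those mistakes too, and an answer can become more decisive without becoming more accurate.

Your aligner tends to shorten alignments by putting bases of separate origin in the same position. An indel model is obliged to treat them as related, so some of the events it counts will be imaginary. If support rose, you could take an alignment artefact for the resolution of your difficult node.

Although 94% identity sounds easy to align, ClustalW errors at that level can consume the model's entire gain in correct topologies, leaving it marginally worse than gaps treated as missing. What can remain is better performance on scores that include branch lengths, which isn't your goal.

Keep gaps as missing and put the next effort into more sequence, since 300 bases offer few informative changes. If you still want to switch, first simulate similar families, delete their gaps and pass them through default ClustalW. Compare both methods before and after realignment, and change over only if the indel model recovers clearly more true topologies afterwards.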